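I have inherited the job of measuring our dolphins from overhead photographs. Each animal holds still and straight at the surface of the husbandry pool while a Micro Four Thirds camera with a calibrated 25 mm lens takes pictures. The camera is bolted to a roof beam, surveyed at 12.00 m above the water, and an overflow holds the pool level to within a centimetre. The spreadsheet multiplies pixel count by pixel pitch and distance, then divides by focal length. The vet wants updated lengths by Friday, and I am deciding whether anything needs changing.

Twelve metres would worry me on a drone scaled by laser, where tilt and false returns can produce 0.3–0.4 m of height error, or about 3% of length. I would then want much more height to dilute it.

But this camera sits at a fixed, surveyed distance. A centimetre in 12 m is under 0.1%, so moving it farther away would sacrifice detail for almost nothing. I will keep the setup and spreadsheet, select straight, level postures, mark rostrum to fluke notch, and average several photographs per animal.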